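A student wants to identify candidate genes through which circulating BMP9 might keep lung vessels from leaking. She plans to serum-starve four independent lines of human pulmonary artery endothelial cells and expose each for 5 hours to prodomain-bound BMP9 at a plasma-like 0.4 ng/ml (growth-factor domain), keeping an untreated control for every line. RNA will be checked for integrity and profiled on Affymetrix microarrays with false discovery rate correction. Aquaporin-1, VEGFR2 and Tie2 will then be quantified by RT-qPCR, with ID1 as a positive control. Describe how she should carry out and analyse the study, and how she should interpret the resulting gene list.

The first thing I would ask is what separates treated from untreated cells besides BMP9. Serum contains active BMP9, and any carried over would not simply cancel, because it would raise the baseline and compress the response. Washing and starving overnight in about 0.1% serum should leave only a few picograms per millilitre, roughly, far below her dose. Starvation stress is shared by both arms, provided controls receive the same medium change and carrier and are harvested alongside. The comparison then represents restoring BMP9 to deprived cells, which suits a question about a constantly circulating signal.

I also wondered about using arterial cells when leak occurs mainly in microvessels. To undermine the screen, the two would need largely different BMP9 responses. Both express ALK1, BMPR2 and endoglin and signal through SMAD1/5, so substantial overlap is likely. Some targets will differ, but that is a reason to check the best hits in microvascular cells later.

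She can go ahead as planned. She should use confluent monolayers at similar passage, dose by growth-factor domain mass, and process each treated and control pair together. After checking RNA integrity, she should normalise by RMA and fit a moderated model with cell line as a blocking factor, giving four biological pairs, then rank genes passing a 5% false discovery rate by effect size and consistency. For RT-qPCR, she should use reference genes that are stable on the arrays and assess aquaporin-1, VEGFR2 and Tie2 within each pair. ID1 should rise clearly, and if it does not, she should check ligand activity and starvation first.

The list will contain direct and early secondary BMP9 targets. Lower VEGFR2 or aquaporin-1 and higher Tie2 would fit barrier protection, but these remain candidates until altering them changes BMP9's effect in a permeability assay.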